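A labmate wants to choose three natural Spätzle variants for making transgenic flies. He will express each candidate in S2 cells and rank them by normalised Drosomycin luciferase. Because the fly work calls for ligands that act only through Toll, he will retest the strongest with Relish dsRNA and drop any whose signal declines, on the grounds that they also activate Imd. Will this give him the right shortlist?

The filter could eliminate his best variants. Ordinary Spätzle already gives a Relish-dependent reporter response in at least one S2 stock, and that response survives Imd knockdown. A decline with Relish dsRNA therefore cannot show that a variant activates Imd.

He should test the reference Spätzle and each leading variant with GFP, MyD88 and Imd dsRNAs in triplicate, alongside wells with no ligand. Induction through Toll should be blocked by MyD88 dsRNA and unaffected by Imd dsRNA.

As the Relish effect is inconsistent across labs, he should also try Relish dsRNA with the reference ligand. Both it and Imd dsRNA must first suppress an Attacin A reporter given heat-killed E. coli for 4 h without Spätzle. With the controls working, a normalised Drosomycin signal below that with GFP dsRNA excludes Relish as a negative control in his stock, and an equal signal permits it.

For the flies, he should take forward the three strongest variants whose activity needs MyD88 and withstands a verified Imd knockdown.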